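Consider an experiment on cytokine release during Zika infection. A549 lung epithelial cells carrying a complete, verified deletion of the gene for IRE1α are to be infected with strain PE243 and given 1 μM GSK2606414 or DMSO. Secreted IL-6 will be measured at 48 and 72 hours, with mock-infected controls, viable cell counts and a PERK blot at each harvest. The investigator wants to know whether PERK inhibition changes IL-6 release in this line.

Data of this kind arise because infection stresses the endoplasmic reticulum and activates its sensors. PERK phosphorylates itself and migrates more slowly on a gel. GSK2606414 prevents that shift, and the difference in secretion between drug and vehicle reflects whatever signaling the treatment has removed.

In Zika-infected A549 cells that have both sensors, the treatment removes more than PERK signaling. It also partially lowers IRE1α phosphorylation at 48 and 72 hours, which is why such cells need both sensors blotted at every time interpreted.

The cells in this example, however, contain no IRE1α. Whether the drug lowers its phosphorylation by acting off target or by withdrawing support from PERK makes no difference, since neither the treated nor the control cultures have any IRE1α activity to lose.

The usual analysis therefore applies. Confirm loss of the PERK shift on the planned blots, express IL-6 per viable cell, and compare drug with time-matched DMSO. Report the difference as the effect of PERK inhibition in this IRE1α-null line.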